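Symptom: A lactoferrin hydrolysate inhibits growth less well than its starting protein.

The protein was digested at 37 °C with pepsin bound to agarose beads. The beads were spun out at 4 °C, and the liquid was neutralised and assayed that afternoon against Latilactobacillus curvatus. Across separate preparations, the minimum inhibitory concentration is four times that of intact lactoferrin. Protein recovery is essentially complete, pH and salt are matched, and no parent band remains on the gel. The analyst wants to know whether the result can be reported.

Action: Report the result as measured, giving the strain and the inhibition endpoint. Intact lactoferrin can outperform its digests.

The stopping step becomes suspect when pepsin is destroyed by heating. That treatment can weaken a hydrolysate roughly twentyfold relative to raising the pH to 8.0, since activity may depend on components less tolerant of heat than lactoferricin. Here the enzyme left with the beads, and the sample never exceeded 37 °C. There was no heat treatment to cause such a loss, so repeating the digestion with a different stop is unnecessary.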